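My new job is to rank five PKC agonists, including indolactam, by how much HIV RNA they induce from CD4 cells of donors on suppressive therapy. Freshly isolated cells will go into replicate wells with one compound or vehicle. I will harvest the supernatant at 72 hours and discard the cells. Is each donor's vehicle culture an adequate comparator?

Each well is stimulated only once, and that first response is my endpoint. Indolactam complicates matters when it is given as a pretreatment and the cells are later stimulated again, since in some donors it lowers the second response by itself. That would matter if I were measuring what remained inducible after a killing treatment. These cells never reach a second round, so vehicle is the right reference. I will match solvent and cell numbers, compare each compound with vehicle within each donor, and rank the five by their average log fold induction.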